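A reagent chosen for one transformation may quietly perform another. Amine bases used to adjust the pH of peptides can carry traces of aldehyde, which attach to the chain's end. The heavier molecules that result are easily misidentified in a mass spectrum.

Pieces can also vanish. A venom enzyme preparation used to remove a lipid's fatty chain can strip off phosphate too, probably through a contaminant. Anyone following only radioactive phosphate misses the unlabelled by-product and overrates the preparation's purity.

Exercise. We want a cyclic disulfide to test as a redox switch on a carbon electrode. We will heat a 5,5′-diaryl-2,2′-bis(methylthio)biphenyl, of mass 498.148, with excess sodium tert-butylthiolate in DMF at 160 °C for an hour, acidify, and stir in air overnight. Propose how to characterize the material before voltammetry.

Solution. Like the base and the enzyme, hot thiolate is being trusted to make one change where others are possible. The particular one must be learned, and rests on slender precedent: one sulfur can be expelled, leaving mostly dibenzothiophene. Its NMR coupling pattern matches the disulfide's, so we might reject a switch design that we had never actually made.

Determine how many sulfurs remain before assigning their oxidation state. With soft ionization, look for ions corresponding to neutral masses of 470.117 for dithiol, 468.101 for disulfide and 436.129 for dibenzothiophene. Strongly deshielded bay protons, ortho to the biaryl bond and near δ 8.6, give early notice of closure. Finally, treat a portion with borohydride, which should open a disulfide but leave the dibenzothiophene unchanged.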